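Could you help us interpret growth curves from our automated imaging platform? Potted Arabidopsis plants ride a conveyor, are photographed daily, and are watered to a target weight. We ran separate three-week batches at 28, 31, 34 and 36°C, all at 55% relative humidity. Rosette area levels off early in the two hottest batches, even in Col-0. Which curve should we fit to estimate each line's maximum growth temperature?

Curves like these can arise because heating air at fixed relative humidity also increases its drying power. At 55%, the vapor pressure deficit climbs from about 1.7 kPa at 28°C to 2.7 kPa at 36°C. Watering to weight refills the pot, but the roots may still fail to keep pace with the leaves. Any curve fitted now could put the limit several degrees too low, since Arabidopsis can grow vegetatively at about 36°C in humid air.

Repeat the hot batches at 80% relative humidity or higher. Send a logger around the conveyor at rosette height to confirm that this holds everywhere, including the imaging booth. At 36°C, 80% gives a deficit near 1.2 kPa. Rerun the cooler batches at a similar deficit, using about 68% at 28°C and 73% at 31°C.

The 80% figure is a working minimum with thin support, so first try Col-0 at both humidities at 36°C and watch for new leaves. Then fit the humid series, and state the humidity with every estimated limit.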